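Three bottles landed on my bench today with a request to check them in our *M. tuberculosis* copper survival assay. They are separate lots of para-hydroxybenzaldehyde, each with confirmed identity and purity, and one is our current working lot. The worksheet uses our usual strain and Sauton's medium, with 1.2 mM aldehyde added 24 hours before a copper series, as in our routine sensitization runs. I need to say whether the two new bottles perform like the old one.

A hasty verdict that this worksheet needs separate schedules would be wrong and would double the containment work. Shared timing misleads when different aldehydes are compared, since methylglyoxal sensitizes alongside copper but seems protective beforehand. A new strain or medium would also warrant trying both timings.

My bottles all contain one compound, under conditions where its pretreatment already works. I will keep the 24-hour lead, include the usual matched controls, and compare lots at each copper dose using log10(combination / aldehyde only) − log10(copper only / untreated), checking agreement across independent runs.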